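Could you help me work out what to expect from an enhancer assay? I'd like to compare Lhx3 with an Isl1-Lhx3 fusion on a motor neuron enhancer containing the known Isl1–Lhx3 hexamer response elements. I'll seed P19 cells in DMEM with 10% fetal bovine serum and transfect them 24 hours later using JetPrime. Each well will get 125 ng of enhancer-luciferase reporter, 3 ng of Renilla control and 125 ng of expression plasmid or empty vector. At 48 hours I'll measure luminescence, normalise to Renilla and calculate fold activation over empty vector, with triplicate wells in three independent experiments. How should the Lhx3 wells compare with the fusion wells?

I start from what these elements recognise. The motor neuron hexamer contains two Isl1, two Lhx3 and two NLI (Ldb1) molecules. The fusion supplies both DNA-binding partners and recruits the cells' own NLI. Lhx3 alone forms a tetramer with NLI, which prefers different elements and activates hexamer elements poorly.

Could P19 cells supply the missing Isl1? Roughly, 125 ng of a 6 kb plasmid is 2 × 10^10 copies, or about 10^5 per cell for a well of 200,000 cells. Even if only 0.1–1% reaches nuclei, that leaves hundreds of copies each of reporter and expression plasmid. Endogenous Isl1 would have to approach the plasmid-driven protein level to close the gap, yet undifferentiated P19 cells express little of it. Two days in serum without retinoic acid or aggregation should not produce appreciable motor neuron differentiation. Baseline activity is also captured by the empty vector, and any endogenous genes switched on by the fusion would be a consequence of its activity.

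I also consider whether something runs out. NLI is finite, so excess LIM protein could cap activation, but that would more likely limit the fusion's peak than make Lhx3 equally effective. Renilla is present at about one-fortieth of the reporter mass, which is ordinarily easy to detect and keeps promoter competition small. A twofold shift in Renilla would not erase a roughly tenfold difference. Protein should accumulate within the first day, leaving ample time for luciferase to build up by 48 hours.

I expect the fusion wells to be much brighter after normalisation than the Lhx3 wells. As rough estimates, Lhx3 should stay near empty vector or rise a few-fold, while the fusion should give tenfold or more, depending on the number of elements and the basal promoter. The design should show that difference as it stands.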